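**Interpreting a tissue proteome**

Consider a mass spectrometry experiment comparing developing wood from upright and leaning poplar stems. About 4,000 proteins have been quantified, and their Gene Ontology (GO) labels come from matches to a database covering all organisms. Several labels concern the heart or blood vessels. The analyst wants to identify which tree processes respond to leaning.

Start from what has been observed in plants. Deleting taxon-restricted terms with their descendants and regulators sacrifices valid labels: regulation of vasculature development is curated in plants, although the process it regulates has been restricted to vertebrates.

Pool experimentally supported terms across green plants, since poplar alone offers too few. Add terms constrained to plants, then all ancestors, noting what introduced each. Use taxon constraints to flag conflicts for individual review. Retain genuine plant processes even under forbidden ancestors, reject annotations that look computational despite manual evidence codes, and recompute the ancestors.

Next, follow every upward path from each excluded prediction and substitute the most specific allowed term on that path. A protein may gain several replacements. Store its original label and regard the new ones as hypotheses.

Finally, justify each lost experimental annotation, trace surviving animal terms to their sources, and restore valid functions excluded for lack of annotation. Support for this procedure comes from worked examples. Whether it improves accuracy must be checked against held-out experimental annotations.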